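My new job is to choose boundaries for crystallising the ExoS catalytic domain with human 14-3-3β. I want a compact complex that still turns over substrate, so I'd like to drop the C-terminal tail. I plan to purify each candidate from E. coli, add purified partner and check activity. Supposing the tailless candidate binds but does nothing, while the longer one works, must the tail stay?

Screening boundaries by mixing is customary, but here it would make me discard a working construct. Tailless ExoS domain binds 14-3-3β and stays inactive after mixing, whereas the co-expressed pair is active. My longer construct only validates mixing for itself, and binding only tells me the proteins associate.

I therefore need to make both proteins in the same cells and purify them together, with a catalytically dead version prepared likewise to check for contaminating activity. Full catalytic speed isn't assured without the tail. I'll keep the shorter boundary and assay the co-expressed complex before setting trays.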